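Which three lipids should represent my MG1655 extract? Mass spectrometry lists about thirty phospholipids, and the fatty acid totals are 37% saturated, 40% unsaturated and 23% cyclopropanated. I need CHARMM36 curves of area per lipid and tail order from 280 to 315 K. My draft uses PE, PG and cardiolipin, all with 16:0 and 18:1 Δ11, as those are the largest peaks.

An extract owes its fluidity partly to its small peaks, whose assorted lengths and kink positions hinder close packing. Your draft loses them and also raises saturation to half, so it could partly gel near 280 K.

Restore your three chain totals while keeping the headgroup proportions, even though one lipid will have no saturated tail. Then change Δ11 to oleoyl, 18:1 Δ9. It is foreign to your extract, but bending nearer the middle supplies some of the missing disorder.

A close starting point is 72% POPE, 23% PG bearing two cy17:0 cis-9,10 chains, and 5% cardiolipin bearing one oleoyl, one cy17:0 and two 16:0 chains. That yields 39% saturated, 37% unsaturated and 24% cyclopropanated. When tuning it, count four tails per cardiolipin.

Labs disagree on how well this carries over, so simulate your full list too, with microsecond replicates at 280 K. Overlay area, thickness and trans dihedral fraction against temperature, looking for offsets, different slopes or a cold-end bend. Stay with the full list if you later need permeability or compressibility.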